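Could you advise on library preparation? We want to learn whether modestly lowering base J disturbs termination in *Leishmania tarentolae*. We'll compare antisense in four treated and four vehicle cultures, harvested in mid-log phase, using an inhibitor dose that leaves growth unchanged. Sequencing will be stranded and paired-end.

Many would first suspect side effects of slowed growth, but your dose avoids that. I'd think about how many kinds of RNA feed into one antisense count, because an unaffected bulk can hide a badly affected subset. Yeast with weakened chromosome-end protection can grow normally as a culture while a minority of cells accumulates mutations.

If only your polyadenylated antisense responds, the rest could drown it out, and you'd call the treatment harmless. In bloodstream *T. brucei*, J loss produces local peaks with poly(A) selection but scarcely any with rRNA depletion, probably owing to depletion's 10–100-fold higher baseline. Depletion, however, catches a broad rise after histone H4v loss that selection misses.

*Leishmania* has much stronger readthrough after J loss, so the pattern may not carry over. To find out, split all eight RNAs between oligo(dT) selection and random-primed, depleted libraries. Compare their vehicle baselines, then plot treated over vehicle along the transcription units for each preparation.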